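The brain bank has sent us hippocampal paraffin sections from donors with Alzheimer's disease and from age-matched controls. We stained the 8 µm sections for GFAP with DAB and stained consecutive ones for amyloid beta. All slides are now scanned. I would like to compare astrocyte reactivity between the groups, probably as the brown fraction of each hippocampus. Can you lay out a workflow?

A brown fraction arises from every astrocyte profile dark enough to cross your threshold. Some belong to reactive cells packed around plaques, which merge into large connected shapes. Others belong to scattered cells, whose GFAP may change differently. When the scattered cells fade, the sum can shrink even as the clusters grow. In amyloid mice, this can leave a hippocampus with evident focal gliosis scoring lower than a healthy one.

You should therefore extract two readings from one mask and keep the subfields separate.

1. Match anatomical levels between donors, using seven or eight sections if available. Annotate the hippocampus as a whole, plus dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Isolate the DAB signal as a calibrated 8-bit image. Hold the threshold constant and measure positive area per annotation.
3. Establish a size limit on coded pilot slides that removes most individual astrocytes but keeps visible groups. Do not simply adopt the 1400 µm² used for 40 µm mouse sections at 10×, because human astrocytes are larger and your sections are thinner.
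4. With the limit fixed, run ImageJ's Analyze Particles on the masks from step 2, with no upper size bound, any circularity and mask output. Avoid watershed and hole filling, since they distort clusters. Remeasure each annotation.
5. Calculate each donor's regional total coverage as 100 × Σ positive area / Σ annotated area. Substitute retained area in the numerator for clustered coverage.
6. Compare groups on both readings in every subfield, treating the donor as the unit and adjusting for multiple tests.
7. Look at the consecutive amyloid slides before attributing clusters to plaques.

Raised clustered coverage suggests focal reactivity even when total coverage is unchanged or reduced. Reports differ even in mice, where totals generally increase, so verify the approach in your tissue by overlaying masks and repeating with similar settings. If the gliosis proves diffuse, the filter will probably add little.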